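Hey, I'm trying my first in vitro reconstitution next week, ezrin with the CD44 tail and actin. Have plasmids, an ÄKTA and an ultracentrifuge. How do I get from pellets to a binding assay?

I'd purify ezrin and GST-CD44 tail, buy the actin, and test each pair before combining all three. Full-length ezrin is autoinhibited, so use T567D, ideally with the isolated FERM domain as a positive control for CD44 binding.

1. Lyse the pellets by sonication in 50 mM Tris pH 7.5, 300 mM NaCl, 1 mM DTT and protease inhibitors. Clarify at 40,000 g for 30 minutes.
2. Capture ezrin through its tag, cleave, and run Superdex 200 in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM DTT. Keep the monomer, which runs near 80 kDa on SDS-PAGE.
3. Purify the tail on glutathione resin and desalt, leaving GST attached. Work quickly and cold because it clips easily. Snap-freeze both proteins in aliquots.
4. Mix 5 µM bead-bound tail with 1 to 10 µM ezrin for an hour, wash three times quickly, and run a gel. Include GST alone, and test with and without about 50 µM soluble PIP2, which helps open ezrin.
5. Polymerize 20 µM actin for an hour at room temperature by adding 50 mM KCl, 2 mM MgCl2 and 1 mM ATP.
6. Pre-spin ezrin and the tail at 100,000 g for 20 minutes, since aggregates mimic binding. Incubate 2 µM ezrin with 0 to 15 µM F-actin for 30 minutes at matched salt, spin again at 20 °C, and compare equal fractions of supernatant and pellet.
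7. Repeat with 5 µM tail, including samples lacking ezrin or actin. Tail that pellets only when both are present demonstrates bridging.

Mark the outer side of each tube, because actin pellets are nearly invisible. GST-tail also runs fairly close to actin, so check that your gel resolves them.

If bridging is weak, try liposomes containing 5% PIP2, which activate ezrin more naturally and are the better route if you only have wild type. Read those out by flotation, since liposomes can pellet on their own.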